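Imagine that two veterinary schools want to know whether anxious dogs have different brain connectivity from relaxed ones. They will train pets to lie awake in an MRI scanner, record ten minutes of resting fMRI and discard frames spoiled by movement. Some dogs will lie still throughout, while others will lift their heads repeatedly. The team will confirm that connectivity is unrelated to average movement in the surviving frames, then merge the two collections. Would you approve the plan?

Notice which frames go into that average: only the survivors. A dog that jerks its head twenty times and lies still in between can score the same as one that never stirs, although it supplies far less data.

We know from human resting-state scans processed with CONN that, at some sites, connectivity passes the mean motion test while varying with the number of frames lost. Dogs and other software might give a different picture, so we measure it. Perhaps heavy scrubbing leaves noisier or biased estimates, but whatever the reason, we would want to know about such a dependence before attributing anything to anxiety.

First, denoise, since a pass on the raw data can turn into a failure afterwards. Second, record each dog's mean motion, scrubbed frame count and proportion retained. Third, take a fixed set of 1,000 grey matter voxels and, within each school, correlate each connection's strength across dogs with each of those measures. Fourth, permute the dogs to obtain null distributions. By convention, we want observed and null distributions to overlap by more than 95%, and we want that for all three measures.

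Fifth, exclude corrupted scans, failed normalisations and dogs whose retained proportion lies more than three interquartile ranges below the first quartile of the entire collection. Then run all three tests again. In the human data, those exclusions together clear most failing sites.

If a school still fails, you can remove its dogs one at a time, lowest retention first, retesting as you go. You are then stopping when you like the score, so the pass is no independent proof of improvement. Should a few removals fall short, other denoising is worth trying and may or may not help.

Finally, test the merged sample, which can fail on proportion retained even when each site passes. Approve the plan once these steps are written in ahead of the anxiety comparison.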